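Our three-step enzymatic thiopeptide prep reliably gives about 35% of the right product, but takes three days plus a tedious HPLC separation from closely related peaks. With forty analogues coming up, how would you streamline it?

I'd spend a week improving conversion first, starting with all the enzymes together overnight at 25 °C. Those neighbouring peaks may come from the staging itself. With lactazole enzymes, withholding the macrocyclase lets an extra serine dehydrate, while adding it with the dehydratase after azole formation leaves one unreacted, probably because the ring closes too soon. Your pathway may differ or need azoles first, so compare all three schedules in 50 mM HEPES at pH 8, 10 mM magnesium chloride and 5 mM ATP, plus your usual cofactors.

Follow each by LC-MS at 1, 3, 6 and 20 hours. Species 18 Da heavy suggest missed dehydration, 18 Da light an extra one, and 2 Da heavy unoxidized azolines. If staging wins, use sequential additions in one pot. Shorten steps that finish early or overshoot, and give any that stall threefold more enzyme and fresh cofactors.

If macrocyclization releases the leader, exploit the change in hydrophobicity with a C18 cartridge and 10% acetonitrile steps. Linear intermediates may separate this way, although related macrocycles will probably still need a short, shallow HPLC gradient. Check any pellet too, since thiopeptides often precipitate.

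Test the protocol on the parent and three dissimilar analogues, then screen all forty at 20 to 50 µL using one batch of each enzyme. Scale up the clean ones in parallel and keep the old procedure for stragglers. For initial activity ranking, quantified cartridge eluates and a no-precursor control may suffice, leaving only the hits for HPLC.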